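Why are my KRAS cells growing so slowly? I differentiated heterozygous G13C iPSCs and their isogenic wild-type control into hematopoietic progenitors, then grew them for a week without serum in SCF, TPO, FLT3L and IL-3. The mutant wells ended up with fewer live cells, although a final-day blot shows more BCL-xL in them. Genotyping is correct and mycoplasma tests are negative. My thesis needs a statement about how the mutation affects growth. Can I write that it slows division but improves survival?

Neither claim follows yet, and the first thing to test is your IL-3. With just SCF and FLT3L, G13C progenitors tend to have more cells in S phase and less death than wild type. With IL-3, even on its own, they can yield fewer cells. A single cocktail therefore shows only one side of the phenotype.

Your blot cannot establish better survival, because it samples what remained at harvest. A population can lose many cells while those left are rich in BCL-xL.

Here is how I would repeat the experiment:

1. Sort lineage-negative CD34+CD43+ cells and start with matched numbers. Mutants make progenitors less efficiently, which could otherwise look like slow growth.
2. Run seven-day cultures in SCF plus FLT3L, SCF plus FLT3L plus IL-3, and all four factors. Add single cytokines if you have enough cells.
3. Obtain absolute counts using cells = viable events × beads added / bead events.
4. Divide mutant by wild-type yield for each medium. The key test is whether adding IL-3 sends this ratio below one. Estimate the size from separate differentiations, since there is no established figure.
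5. Assay EdU uptake and death separately in lean and rich media. Keep dying cells in your Annexin V/7-AAD and sub-G1 gates, then ask whether division and death account for the yields.
6. If you profile expression, compare cultured cells within a donor. Freshly sorted genotypes look almost identical, and donor differences dominate clustering.

If the ranking flips, write that the growth effect depends on the cytokines and give both results. Stress from mutant RAS under IL-3 is a plausible but unproven explanation. For later drug work, rich medium may be less variable, but each genotype needs its own vehicle baseline.

The evidence comes from very few donors, and other groups' findings are mixed, so let your own IL-3 comparison decide the wording.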